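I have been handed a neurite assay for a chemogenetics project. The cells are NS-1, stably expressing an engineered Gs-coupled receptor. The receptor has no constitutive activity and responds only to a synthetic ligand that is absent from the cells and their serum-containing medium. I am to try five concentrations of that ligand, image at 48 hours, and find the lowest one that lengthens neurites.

Normally I would compare treated wells with vehicle, and the weakness of that comparison is that it assumes the receptor is idle in vehicle. That assumption fails when NS-1 cells stably express human D1. Their own dopamine activates the receptor, so neurites grow before anyone adds an agonist. For that line, I would deplete dopamine with 10 µM reserpine in both control and agonist wells.

I have the same host, so it will still make dopamine. But this receptor answers only to the synthetic ligand, which will be present only where I pipette it, and it does not signal on its own. Nothing in a vehicle well can switch it on. Depleting dopamine would add a drug exposure without removing any stimulation of my receptor.

I will match the solvent across wells, include parental cells with and without the top dose to check receptor dependence, and measure length per cell at 48 hours. All five concentrations will go into ordinary medium, with plain vehicle as the baseline.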